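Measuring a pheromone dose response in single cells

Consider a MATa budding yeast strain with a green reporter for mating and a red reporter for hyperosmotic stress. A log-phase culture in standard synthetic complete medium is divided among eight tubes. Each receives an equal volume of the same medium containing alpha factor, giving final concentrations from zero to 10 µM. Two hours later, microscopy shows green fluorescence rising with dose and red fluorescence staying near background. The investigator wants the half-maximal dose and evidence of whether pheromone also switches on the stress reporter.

These data can be analyzed directly. Two-color experiments of this kind become misleading when pheromone is combined with concentrated sorbitol, because many cells die and can then show spurious red fluorescence. Such work calls for KCl in place of sorbitol and a viability count under the combined treatment. Here the cells remain in ordinary medium with no added osmolyte, so that combination never occurs.

Outline the cells, apply routine image quality filters, and subtract the autofluorescence of a reporter-free strain. Calculate the mean green intensity at each dose, and fit the curve F = F0 + A × c^n / (K^n + c^n). In this expression, c is the pheromone concentration, F0 is the basal signal, A is the maximum increase, n describes steepness, and K is the half-maximal dose. Confirm that the highest doses reach a plateau, and estimate uncertainty from independent cultures.

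Finally, compare red intensities with those in the zero-dose tube. A flat response means that pheromone did not detectably induce the stress reporter under these conditions.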